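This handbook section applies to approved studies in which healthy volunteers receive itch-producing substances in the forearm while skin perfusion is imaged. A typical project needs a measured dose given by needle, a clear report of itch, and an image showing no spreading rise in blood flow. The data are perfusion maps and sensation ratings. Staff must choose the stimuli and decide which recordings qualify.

1. Choose by route as well as agent. Keep cowhage on spicules, because injected extract flares over roughly ten times the area, probably by reaching deeper mechano-insensitive C-fibres. Injected chloroquine also flares and mainly hurts.
2. Prepare β-alanine at 8.9 mg/mL and BAM8-22 at 0.04 mg/mL in sterile synthetic interstitial fluid, pH 7.4. Both largely spare those fibres, and slight local redness from BAM8-22 is acceptable. Avoid the much stronger spicule-loading concentrations.
3. Inject 50 µL intracutaneously at separate volar sites, at least 10 minutes apart. Include vehicle and histamine to distinguish needle effects from flare.
4. Scan at baseline, 1.5 and 3.5 minutes to capture spread. Record itch and pain separately, from 0 to 10, every 10 seconds for 6 minutes.
5. Multiply the count of pixels above baseline noise by pixel area, and keep the larger result. Check a starting threshold of 1 cm² against the controls, since local responses can slightly exceed it.
6. Pilot each stimulus, because evidence is limited and individuals vary. Review spreading flare or peak itch below 1.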